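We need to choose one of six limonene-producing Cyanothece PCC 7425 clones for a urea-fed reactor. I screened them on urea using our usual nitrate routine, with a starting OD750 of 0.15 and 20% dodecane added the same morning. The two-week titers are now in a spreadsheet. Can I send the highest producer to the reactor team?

Ranking those titers could reward solvent tolerance and miss your best producer. Dodecane is nearly harmless to this strain on nitrate, but it stunts dilute urea cultures, costing more limonene than early capture saves. Rescreen on urea in triplicate, adding the overlay after 72 hours, alongside immediate-addition and solvent-free flasks. Divide overlaid growth by solvent-free growth for each clone to reveal inhibition. The timing has limited support, so try waiting longer if inhibition remains. Then choose the clone and schedule that give the most total limonene per culture volume.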